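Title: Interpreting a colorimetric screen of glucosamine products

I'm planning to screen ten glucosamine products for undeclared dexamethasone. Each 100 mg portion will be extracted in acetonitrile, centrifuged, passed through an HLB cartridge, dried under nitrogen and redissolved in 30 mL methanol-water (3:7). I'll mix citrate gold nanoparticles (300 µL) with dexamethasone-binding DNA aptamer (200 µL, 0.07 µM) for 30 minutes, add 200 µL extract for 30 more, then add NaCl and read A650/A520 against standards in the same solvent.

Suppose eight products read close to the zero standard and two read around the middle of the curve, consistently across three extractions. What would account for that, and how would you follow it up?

Something in those two extracts reproducibly promotes aggregation, so I'd first ask whether glucosamine salts could do it. The whole 100 mg in 30 mL would give roughly 15 mM, enough to matter. But these salts barely dissolve in acetonitrile, and even 1% carryover leaves only about 0.04 mM in the mixture, against the tens of millimolar NaCl normally used. Ordinary salt interference is therefore unlikely, as the eight quiet products also suggest. An extractable cationic drug could act at micromolar levels, although that requires an unusual ingredient in both products.

Sensitivity deserves a calculation too. Adulteration at 0.1 to 1 mg/g would give roughly 0.85 to 8.5 µM in the extract, or 0.25 to 2.5 µM before salt addition. That exceeds the 20 nM aptamer, but detection depends on affinity and your curve. Convert its limits into product content: each 10 µM in the extract represents about 1.2 mg/g. If your lowest standard is around there, active doses could read as zero.

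The likeliest explanation is that the two products contain dexamethasone or a cross-reacting steroid, provided the implied content is plausible. Call them presumptive positives and confirm by LC-MS/MS with separation from betamethasone, including a couple of negatives. A colour shift before adding NaCl would point towards interference. Also spike powders before extraction to check recovery, keeping the HLB flow-through if you load in acetonitrile, since dexamethasone will pass through. Report the other eight as not detected above the resulting limit in mg/g.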